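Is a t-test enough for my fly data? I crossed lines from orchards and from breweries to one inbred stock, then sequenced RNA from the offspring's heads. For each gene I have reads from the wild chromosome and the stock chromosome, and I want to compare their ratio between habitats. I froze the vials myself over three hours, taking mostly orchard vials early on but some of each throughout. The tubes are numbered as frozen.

No, because you need those tube numbers in the model. Sharing a cell protects the ratio only from influences that scale both copies equally. Many head transcripts follow the clock, and two alleles can follow it differently. With linear drift, your t-test is off by the slope times the difference between the habitats' average freezing times.

Start by plotting habitat against tube number. If they overlap as you describe, fit this for each gene with precision weights:

log2(wild/stock) = habitat + rearing block + cubic polynomial of tube number.

Simplify the curve if you have few vials. Compare the habitat estimates with and without it, and report how many genes respond to each term. In field collections, order can affect more genes than population does. Incubator-reared flies may drift less, and that tally is how you check.

If the plot instead shows separate runs, call the result confounded and collect again. Symmetric ratios and randomised libraries will not rescue it. Next time, pair the habitats within randomised trays and alternate them at freezing.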